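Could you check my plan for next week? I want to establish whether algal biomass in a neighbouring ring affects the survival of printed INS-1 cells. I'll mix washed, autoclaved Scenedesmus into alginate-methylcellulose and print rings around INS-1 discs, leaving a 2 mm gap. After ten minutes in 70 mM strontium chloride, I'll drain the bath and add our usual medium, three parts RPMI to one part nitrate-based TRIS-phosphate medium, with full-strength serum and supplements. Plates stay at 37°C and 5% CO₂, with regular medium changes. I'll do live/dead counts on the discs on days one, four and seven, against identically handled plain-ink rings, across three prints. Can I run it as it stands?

The first issue is what the algal ring could do to the shared medium over seven days. Living Scenedesmus could consume nutrients, shift oxygen and pH with the lighting, and deteriorate at 37°C. Autoclaved cells cannot respire, photosynthesise or multiply, so those effects drop out. Dead biomass can still release soluble material, but washing reduces carryover from the culture, and anything that subsequently leaches across the 2 mm gap is part of the effect being tested. Small molecules cross that distance within hours, so the gap and regular medium changes should not prevent exposure.

The biomass could also act passively. Algal walls bind divalent cations, so loaded rings might retain somewhat more strontium, which can substitute for calcium in beta cells. However, both kinds of ring already contain alginate, a strong strontium binder, and every disc receives the same direct 70 mM bath. After draining and medium changes, any extra contribution should be small. Adsorption of nutrients or growth factors is similarly unlikely to matter much with full-strength serum and supplements regularly renewed.

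The medium itself dilutes RPMI by a quarter, but it is the usual mixture for these cells, is shared by the controls, and uses nitrate, which avoids the ammonium burden of conventional algal medium. Residual algal pigment could confuse fluorescence counts in a mixed construct, but here the algae are immobilised in a separate ring and only the discs are scored.

None of these risks looks large enough to undermine the comparison, and plain-ink rings across three prints provide a suitable control with independent replication. The plan is very likely sound for testing whether nonliving algal biomass affects neighbouring INS-1 survival, and it can run as it stands.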